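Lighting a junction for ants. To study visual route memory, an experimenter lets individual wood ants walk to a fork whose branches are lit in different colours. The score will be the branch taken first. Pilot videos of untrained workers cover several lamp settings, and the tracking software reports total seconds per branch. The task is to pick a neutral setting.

Choose the setting from first entries. Total seconds combine entering with staying, so balancing them tends to dim whichever colour holds animals longer until it loses the initial choice.

Using the planned trial length, fit the fraction entering one colour first against log intensity ratio, select the 0.5 point, and confirm it with new workers. Then graph branch occupancy every second, since an early lead that reverses signals cancelling biases. The evidence comes from bees, so check whether ants leave the two colours at different rates when each is shown alone.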